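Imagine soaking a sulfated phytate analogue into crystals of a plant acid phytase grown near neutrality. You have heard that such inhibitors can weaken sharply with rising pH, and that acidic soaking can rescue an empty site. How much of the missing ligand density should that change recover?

Density scales roughly with occupancy, which at equilibrium is f = [L]/([L] + Kd), where [L] is free ligand. Assume that the crystal's dissociation constant, Kd, follows solution inhibition. Hundredfold tighter binding would then lift occupancy from about one tenth to nine tenths when [L] is a tenth of the original Kd.

Inhibition of E. coli AppA by inositol hexakissulfate strengthens about that much from pH 5.5 acetate to pH 3.0 glycine, but your recovery depends on your enzyme. Measure its inhibition at both candidate pH values, then soak and cryoprotect at the most inhibitory one tolerated, with nearly saturating ligand.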